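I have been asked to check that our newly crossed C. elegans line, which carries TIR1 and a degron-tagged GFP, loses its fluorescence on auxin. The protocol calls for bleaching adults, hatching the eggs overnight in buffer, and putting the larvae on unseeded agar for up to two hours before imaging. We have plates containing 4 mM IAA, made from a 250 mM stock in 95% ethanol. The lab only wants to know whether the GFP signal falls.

The usual approach is to compare IAA plates with ethanol controls, and its flaw in feeding experiments is that 4 mM IAA reduces growth of the E. coli lawn. Treated worms may then lose food along with the protein. NAA from an ethanol stock should not be expected to fix that. For a growth assay, I would pilot water-dissolved K-NAA, the potassium salt, beside IAA, with solvent and untagged controls.

These plates are unseeded, though. Neither group has food, so there is no lawn to differ, and I am measuring the tagged protein directly. The IAA plates will do.

The controls need 95% × 4/250 = 1.52% ethanol. I will split one batch of larvae between auxin and control plates and image at 0, 30, 60 and 120 minutes with fixed settings. I will outline the expressing cells, since gut autofluorescence can mask depletion in whole animals. Then I will subtract background and divide each value by the corresponding untreated mean. A clear fall answers the question.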